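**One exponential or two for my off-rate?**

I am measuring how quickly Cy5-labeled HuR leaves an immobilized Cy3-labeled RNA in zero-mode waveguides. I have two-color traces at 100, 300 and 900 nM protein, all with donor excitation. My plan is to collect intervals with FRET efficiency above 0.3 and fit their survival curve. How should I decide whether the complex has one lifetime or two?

Your acceptor photons can come from both RNA-bound HuR and HuR stuck to the waveguide, even with donor-only excitation. Sticking raises efficiency without dimming the donor, inventing and merging dwells, which can fake a second lifetime.

Reassign frames before fitting. Discard donor blinks and bleaching, then calculate A × (D − D0)² from corrected acceptor A, donor D and that molecule's median unbound donor level D0. Set one threshold per trace, between baseline and anticorrelated events. Fit the intervals above it, trying one exponential first. Simple binding should give the same lifetime at all three concentrations.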